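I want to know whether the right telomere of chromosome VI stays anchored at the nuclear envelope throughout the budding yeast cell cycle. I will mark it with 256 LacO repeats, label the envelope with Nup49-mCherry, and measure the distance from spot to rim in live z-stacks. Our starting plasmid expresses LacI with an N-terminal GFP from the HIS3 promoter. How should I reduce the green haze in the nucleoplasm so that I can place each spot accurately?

Most people would first add the CLN2 PEST degron to that plasmid. The haze then falls about tenfold, but the telomere becomes barely visible. For about the same low haze, degron-free GFP-LacI from a weak promoter gives a spot roughly 15 times as bright in budding yeast. Your distances depend on finding the center of that spot, and a faint spot is located less precisely. Leave the coding sequence alone, swap the HIS3 promoter for the weak REV1 promoter, and use the resulting strain to map anchoring.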